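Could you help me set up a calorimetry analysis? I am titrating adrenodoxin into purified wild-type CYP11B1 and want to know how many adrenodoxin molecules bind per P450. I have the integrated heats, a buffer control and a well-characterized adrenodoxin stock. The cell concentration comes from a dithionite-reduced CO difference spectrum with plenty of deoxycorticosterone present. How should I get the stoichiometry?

Redetermine the cell concentration before fitting. Even steroid-saturated CYP11B1 is only partly reduced by dithionite, and the remainder is invisible in a CO difference spectrum although it can still bind adrenodoxin. If you counted half the P450, a one-to-one complex would appear to be two-to-one.

1. Dilute leftover enzyme into two samples of about 1 µM, using 1 cm cuvettes and matched blanks.
2. Leave one ferric and add 400 µM 11-deoxycorticosterone. After confirming a complete high-spin shift, multiply A393 by the dilution and divide by 0.096 to get µM.
3. Give the other 5 mM Cymal-5 instead of steroid, which permits full reduction. Scan after dithionite and again after CO. Look at the absolute traces: 448 nm should dominate, with no leftover 392 nm peak or 420 nm bump. Only then use (ΔA450 − ΔA490) × dilution / 0.091.
4. Compare the estimates. Prefer the ferric one if conversion falls short, remembering that its generic coefficient requires pure protein and can count inactive heme.
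5. Subtract your control heats and fit the stoichiometry with the revised concentration fixed. Leave Cymal-5 out of the calorimeter, since it may bind like substrate.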